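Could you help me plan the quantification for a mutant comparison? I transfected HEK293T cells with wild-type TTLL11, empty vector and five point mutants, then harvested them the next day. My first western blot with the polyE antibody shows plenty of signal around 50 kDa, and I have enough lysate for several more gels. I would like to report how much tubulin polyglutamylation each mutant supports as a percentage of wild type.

PolyE detects glutamate chains on any protein, and in HEK293T cells TTLL11 also modifies an unidentified substrate that runs between α- and β-tubulin. This band persists when mutations weaken microtubule binding. If you box the whole region, or take the first band below α as β, defective mutants will look active. Subtracting empty vector cannot help, because TTLL11 itself creates the signal.

1. Repeat the transfection with catalytically dead E441G and binding-defective I594W added to your panel.
2. Cast a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a grade that separates tubulins, such as Sigma L5750. Run it in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes.
3. Load within the linear range of a wild-type dilution series. Keep using polyE, since GT335 misses this activity.
4. Locate α and β with their own antibodies, preferably in a second channel on the same membrane. This step matters most.
5. Box α, the middle band and β separately. If they overlap, load less or run longer.
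6. Use β as your readout, because α is mostly tyrosinated in these cells and is a poor substrate. Coexpress VASH2/SVBP if you need more α signal.
7. Calculate R as β polyE divided by total tubulin. At comparable enzyme expression, report 100 × (R_mutant − R_empty)/(R_wild-type − R_empty), listing the middle band separately.
8. Check that I594W loses tubulin signal but keeps the middle band. If it resembles wild type, revisit your band assignment.

Losing only tubulin signal suggests impaired microtubule recognition, while losing all three bands suggests impaired catalysis, folding or expression. The middle band is known only from qualitative overexpression blots, so verify it in your control lanes and confirm important mutants with purified enzyme and microtubules.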